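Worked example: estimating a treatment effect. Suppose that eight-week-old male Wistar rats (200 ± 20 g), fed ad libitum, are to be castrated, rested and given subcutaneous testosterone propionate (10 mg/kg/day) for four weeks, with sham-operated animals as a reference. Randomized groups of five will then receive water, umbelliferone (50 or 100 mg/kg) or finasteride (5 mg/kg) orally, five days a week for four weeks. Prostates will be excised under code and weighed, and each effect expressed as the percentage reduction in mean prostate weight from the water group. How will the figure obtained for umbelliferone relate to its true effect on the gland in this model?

The estimate is 100 × (1 − mean treated weight / mean water-group weight). Larger rats tend to have larger prostates, so could body size distort it? That would require the groups to differ substantially in size. These rats share age and strain, start within about 10% of 200 g and are randomized, so chance differences in mean body weight should be only a few percent. Castration, testosterone exposure and feeding are common to the compared groups, and there is no particular reason to expect marked weight loss from these umbelliferone doses. Prostate weight also depends far more on androgen stimulation, which can change it severalfold, than on such small differences in size.

Coded excision keeps trimming from favouring any group. Five rats per group will leave sampling error, so the result needs a confidence interval, but that error has no preferred direction. For illustration, means of 1,000 mg with water and 700 mg with umbelliferone would give a 30% reduction.

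The figure will be a fair, essentially unbiased estimate of umbelliferone's true effect on prostate weight at each dose in this model.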